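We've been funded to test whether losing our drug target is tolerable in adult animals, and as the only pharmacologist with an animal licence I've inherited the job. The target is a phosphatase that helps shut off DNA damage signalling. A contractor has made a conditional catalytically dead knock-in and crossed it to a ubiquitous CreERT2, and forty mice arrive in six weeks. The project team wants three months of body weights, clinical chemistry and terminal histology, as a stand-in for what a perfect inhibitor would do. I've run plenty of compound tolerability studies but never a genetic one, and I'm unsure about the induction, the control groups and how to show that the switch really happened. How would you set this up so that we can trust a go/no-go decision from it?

Pilot the induction first, because tamoxifen, Cre and possibly oil in the abdomen cause stress that these mutants may struggle to shut off, giving a false no-go even when controls stay healthy.

- Compare tamoxifen chow (400 mg/kg diet, two to three weeks) with subcutaneous injection (75 mg/kg, five days), using three homozygotes and two Cre-only mice each. I'd favour chow if recombination matches. IP dosing can injure the gut when p53 is primed, though this may not apply to your allele. If mutants sicken, compare routes at matched recombination before blaming the target.
- Split the remainder between homozygous mutants, Cre-only controls and Cre-negative littermates, sex-balanced and all given tamoxifen. Request Cre-only mice now.
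- Weigh daily through induction, then weekly, starting your three months after a three-week washout. Add blood counts.
- Confirm switching by ddPCR and cDNA sequencing, aiming above 80% in key organs, and by prolonged substrate phosphorylation in irradiated splenocytes.

Recheck recombination at termination, since unswitched cells can repopulate gut and marrow, giving a false go.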